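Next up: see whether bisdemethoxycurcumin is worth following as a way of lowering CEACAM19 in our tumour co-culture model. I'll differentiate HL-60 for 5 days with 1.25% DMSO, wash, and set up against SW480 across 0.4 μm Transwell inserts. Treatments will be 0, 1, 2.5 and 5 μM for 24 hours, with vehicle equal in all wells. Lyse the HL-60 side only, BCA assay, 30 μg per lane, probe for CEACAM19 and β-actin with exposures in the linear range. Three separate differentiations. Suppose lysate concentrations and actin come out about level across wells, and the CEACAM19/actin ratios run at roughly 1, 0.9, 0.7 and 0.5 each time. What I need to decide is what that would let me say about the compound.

Let's start with supply. In roughly 2 mL, 5 μM gives us 10 nmol, or billions of molecules per cell for a million cells. Serum binding, uptake and decay may lower the free concentration over 24 hours, although bisdemethoxycurcumin is more stable than curcumin. Those losses would blur the potency estimate without creating a graded decline.

Could we be measuring cell loss? Differentiated HL-60 cells have a limited lifespan, but all wells age equally. To halve the ratio by selective killing, we would need to lose a substantial share of the cells or a small, very strongly expressing subset. Level lysate concentrations argue against the first, and nothing points to the second. With linear exposures and steady actin, a repeated twofold change is well within what a blot resolves.

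Now we compare sizes. Cells about 10 μm across won't cross 0.4 μm pores, so our signal is from HL-60, but the compound and secreted factors cross freely and both cell types are exposed.

We can say that bisdemethoxycurcumin lowers CEACAM19 protein dose-dependently in differentiated HL-60 cells in this co-culture, by about half at a nominal 5 μM after 24 hours. That is worth following. Treating HL-60 alone would then test whether the effect requires SW480.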